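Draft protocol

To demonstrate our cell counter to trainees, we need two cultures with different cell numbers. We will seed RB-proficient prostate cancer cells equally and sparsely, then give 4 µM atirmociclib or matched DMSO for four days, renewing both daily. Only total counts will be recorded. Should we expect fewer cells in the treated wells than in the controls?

Comments

Crowded controls could hide a difference, but sparse seeding leaves room to grow. An inhibitor can also have side effects that get mistaken for the main one: bafilomycin, meant to stop lysosomal digestion, can strand proteins in the Golgi after prolonged treatment, probably by stalling their exit. Similarly, micromolar atirmociclib probably reaches beyond CDK4, holding cells in G2/M and partly restoring proliferation proteins.

That misleads only someone who reads those proteins or names the responsible kinase. You are just counting, and a cell stopped in either G1 or G2/M fails to divide. Expect fewer treated cells, and proceed:

1. Seed three wells per condition.
2. Treat with 4 µM drug or DMSO as drafted.
3. Count on day four and compare the means.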